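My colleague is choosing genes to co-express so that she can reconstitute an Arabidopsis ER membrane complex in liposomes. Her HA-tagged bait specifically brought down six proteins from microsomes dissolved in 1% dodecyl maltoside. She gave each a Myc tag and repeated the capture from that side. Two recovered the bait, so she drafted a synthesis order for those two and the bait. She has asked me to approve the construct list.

Hold the order until all six candidates have been run beside the bait on native gels. Real subunits can fail to retrieve their bait, so her shortlist could leave her reconstituting half a complex.

She should solubilize crude membranes gently enough to give a sharp bait band, then blot for HA and Myc. Each antibody needs a lane from plants lacking its tag, since anti-HA can light up a large band that passes for a complex. Any protein that repeatedly migrates with the bait belongs on the order, given its specific forward recovery.

Where a candidate shows no band, she should step the dodecyl maltoside down from 1% to below 0.1%, probing for both proteins. Detergent can remove one subunit and leave the remainder looking intact. Moving the tag to the other terminus comes only after that series. A protein that still only co-precipitates can be listed as associated, with membership unresolved.

Reports from other labs are mixed, so she should first confirm that this particular complex survives the native gel.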